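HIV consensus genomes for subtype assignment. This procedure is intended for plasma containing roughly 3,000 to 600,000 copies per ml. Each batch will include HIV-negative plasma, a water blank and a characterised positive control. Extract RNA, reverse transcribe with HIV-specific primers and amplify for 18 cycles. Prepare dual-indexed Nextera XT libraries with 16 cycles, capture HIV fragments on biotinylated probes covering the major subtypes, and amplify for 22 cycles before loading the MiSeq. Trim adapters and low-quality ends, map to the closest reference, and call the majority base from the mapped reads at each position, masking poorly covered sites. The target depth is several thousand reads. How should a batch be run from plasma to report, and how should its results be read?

With 56 amplification cycles and no duplicate removal, read depth overstates the number of independent genomes sampled. Near 3,000 copies per ml, thousands of reads at a site may descend from only tens of molecules. This would matter for measuring minority variants, but it has little bearing on subtype. Duplicates overwhelmingly carry a base that was present in the patient, and amplification does not systematically steer them towards another subtype. Uneven copying may flip a mixed site or occasionally promote an early error, whereas subtypes differ at roughly a tenth or more of their positions, or around a thousand sites. Majority calling from all mapped reads is adequate for this purpose.

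To run a batch, record the viral loads and take all three controls through every step alongside the specimens. Keep extraction and reaction setup separate from amplified material. Give each library its own index pair, check library size and yield, then capture, amplify, pool and sequence. After demultiplexing and trimming, map the reads, call the consensus and mask sites below the laboratory's validated depth threshold as N.

Read the controls first. The negative plasma and water should yield no more than scattered background HIV reads, and the positive control should return its known sequence and subtype. Substantial HIV coverage in a negative, or a failed positive, calls for investigation and repetition of the affected work.

For accepted batches, align each consensus with curated subtype and circulating recombinant references, build a tree and scan for recombination. Assign a subtype when the sequence clusters with it with strong support and consistently along the genome. Report supported switches as a recombinant pattern, naming a circulating form if the breakpoints match. Low-titre specimens may have more gaps, so label partial genomes by the regions recovered. Each report should give the assignment, its support, the percentage of the genome covered and the control results.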